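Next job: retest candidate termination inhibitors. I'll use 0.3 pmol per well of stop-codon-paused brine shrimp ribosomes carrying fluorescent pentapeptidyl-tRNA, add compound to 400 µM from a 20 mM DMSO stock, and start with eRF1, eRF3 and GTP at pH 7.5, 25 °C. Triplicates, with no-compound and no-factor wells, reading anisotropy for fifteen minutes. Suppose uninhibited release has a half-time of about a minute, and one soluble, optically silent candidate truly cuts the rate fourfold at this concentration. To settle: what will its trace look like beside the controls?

The candidate's trace will start at the same high anisotropy as the controls and fall toward the same final value as the no-compound wells, but with a half-time of about four minutes instead of one. It will lie clearly between the fast no-compound curve and the nearly flat no-factor line.

Anisotropy is high while the labelled peptide is attached to the slowly tumbling ribosome, and it drops when hydrolysis frees the peptide. Assuming roughly single-exponential release, the uninhibited reaction will be 50% complete at one minute, 75% at two and 94% at four. The candidate will reach about 16%, 29% and 50% at those times, then 75% at eight minutes and 93% at fifteen. The gap is widest at around two to three minutes, when it is nearly half the total signal change. Since the compound is soluble and optically silent, it should not shift the starting or final anisotropy.

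Could the DMSO disturb the ribosomes or factors enough to alter this picture? Diluting 20 mM stock to 400 µM is a fiftyfold dilution, giving 2% DMSO. Ribosome and enzyme assays generally tolerate that with modest changes in rate, and the solvent would have to change the rate severalfold to mimic or hide this inhibition. Even a 20% shift would leave the half-time at roughly three to five minutes, well apart from the control. I'll put the same 2% in the control wells as routine, and I expect the curves described above.

I'll start reading promptly after adding the factors, sample every 10–15 seconds or so, and fit each well for its rate constant, because the traces will nearly meet by the last reading. The fits should give about 0.69 per minute without compound and 0.17 per minute with it, which is 75% inhibition.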